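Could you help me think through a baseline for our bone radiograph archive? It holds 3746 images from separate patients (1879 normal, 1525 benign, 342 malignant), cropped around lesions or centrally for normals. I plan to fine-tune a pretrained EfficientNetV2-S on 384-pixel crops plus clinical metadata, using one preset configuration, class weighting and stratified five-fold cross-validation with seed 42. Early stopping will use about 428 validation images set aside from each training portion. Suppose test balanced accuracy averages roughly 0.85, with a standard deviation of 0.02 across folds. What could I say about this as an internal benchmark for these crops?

It helps to follow one patient's radiograph through the procedure. It is cropped and assigned to a fold, then serves as training or validation material in four runs and as a test image in the fifth. In that fifth run it has influenced neither the weights nor the stopping point, and there is no second image from the same patient in training. With the configuration fixed beforehand, it is still unseen when it is scored.

Could seed 42 have dealt an unusually kind split? The seed decides which images are tested together, but every difficult case still gets tested exactly once, and stratification puts about 68 malignant cases in each fold. A lucky fold therefore tends to be offset by a harder one. Substantial inflation would mean shifting the overall mean by several points, whereas I would roughly expect another seed to move it by a point or less. Your fold standard deviation of 0.02 is about what sampling alone would give with that many malignant cases, so it doesn't suggest instability.

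The image does carry one thing from its earlier handling: someone who knew where the lesion was chose its crop, while normals were cut centrally. Framing could therefore help separate normal from abnormal. That would matter for a claim about finding lesions on whole radiographs, but your question concerns these crops, and their framing is part of the task you have defined.

You can report about 0.85 balanced accuracy, with a fold standard deviation of 0.02, as a sound internal benchmark for this model on these crops plus metadata, against a chance level of 0.33. Sampling uncertainty on the mean is roughly 0.02 either way at 95% confidence, mostly from the 342 malignant cases. State the cropping rule and give the per-class recalls alongside it. The single seed is no reason to discount the result.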